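See the marker O4 appear on reprogrammed rat fat cells, and you might announce that you've made oligodendrocytes, the brain's myelin-forming cells. You would be overcounting. A single factor, Sox10, switches on O4 in cells that haven't fully converted.

You could slip just as easily with the G42 mouse. Its fluorescent label picks out fast-spiking neurons in neocortex, but in piriform cortex it marks a slower-firing population. Change the state or the place, and a familiar badge has different wearers.

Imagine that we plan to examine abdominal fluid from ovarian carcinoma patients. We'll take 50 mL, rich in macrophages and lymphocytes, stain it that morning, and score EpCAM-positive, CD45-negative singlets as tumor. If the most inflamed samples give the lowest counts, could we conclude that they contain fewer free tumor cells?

Notice that a badge is again settling identity, in surroundings where others may wear it. As O4 inflates the oligodendrocytes, CD45 could inflate the leukocytes, at the tumor count's expense. We know that CD45-negative gates discard some tumor cells in blood, possibly because leukocyte vesicles deliver the protein. If that happens in abdominal fluid, which needs testing, it could create our whole trend.

So exclude white cells with a cocktail of CD3, CD14, CD16, CD19, CD20 and CD56, keeping EpCAM-positive cells on both sides of the CD45 threshold. Even CD3, CD14 and CD16 can appear on tumor cells, so set aside cocktail-positive, EpCAM-positive events. Verify them by microscopy and preferably copy number, then see whether the trend survives.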